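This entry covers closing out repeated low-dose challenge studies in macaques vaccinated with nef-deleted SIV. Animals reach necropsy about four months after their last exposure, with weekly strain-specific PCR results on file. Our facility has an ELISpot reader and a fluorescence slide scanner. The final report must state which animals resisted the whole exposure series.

1. Test PCR-negative animals further, because any exposure could have caused an infection that was subsequently contained.
2. Run lymph node IFN-γ ELISpot with challenge-only Nef peptides, since an unrepaired vaccine cannot prime those responses. Subtract medium-only spots.
3. Scan spleen immunostained for wild-type Nef, because protein may remain despite negative PCR.
4. Compare both readouts blind against vaccine-only controls, as their accuracy is unestablished.
5. Report animals with only reproducible traces as probable controlled or cleared infections, apart from viraemic and wholly negative animals, to avoid overstating protection.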